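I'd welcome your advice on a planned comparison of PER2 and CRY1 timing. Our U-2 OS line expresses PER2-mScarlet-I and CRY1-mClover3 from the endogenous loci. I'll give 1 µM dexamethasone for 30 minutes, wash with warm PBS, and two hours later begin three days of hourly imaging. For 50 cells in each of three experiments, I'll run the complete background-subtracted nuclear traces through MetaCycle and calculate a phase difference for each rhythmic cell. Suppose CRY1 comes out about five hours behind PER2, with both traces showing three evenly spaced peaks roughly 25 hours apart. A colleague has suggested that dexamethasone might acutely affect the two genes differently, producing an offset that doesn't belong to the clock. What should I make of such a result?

During the pulse, each cell activates its glucocorticoid receptors and rapidly induces PER genes, especially PER1, while CRY1 responds mostly indirectly. The colleague's mechanism is therefore real, and the first PER2 rise may be partly drug-driven. After the wash, however, the steroid leaves, and the induced RNA and protein turn over within hours. By the second and third peaks, the cell is running on its own feedback loop.

An acute effect would displace the first peak and then fade, making the first interval differ from the second. To create the whole offset, it would have to hold the proteins five hours apart for more than two days. Three evenly spaced peaks in both channels argue strongly against that.

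Each newly made fluorophore must also mature before it is seen, but the difference between these two is roughly tens of minutes, far short of five hours.

The result is best read as a real clock property: nuclear CRY1 peaks about five hours after PER2, or about a fifth of a cycle, consistent with the later transcription of CRY1. Refitting without the first day would give the colleague a simple confirmation and should leave the lag much the same.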